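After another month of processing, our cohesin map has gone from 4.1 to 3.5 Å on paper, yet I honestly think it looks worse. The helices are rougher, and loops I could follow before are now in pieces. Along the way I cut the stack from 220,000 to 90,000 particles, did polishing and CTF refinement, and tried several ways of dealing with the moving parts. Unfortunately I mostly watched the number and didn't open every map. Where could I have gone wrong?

My best bet is overfitting in one of the steps for the moving parts. Local refinement with a tight mask can inflate the FSC, as can flexible refinement whose deformation model was trained on both half-sets. Oversharpening is next, and easiest to exclude, so first filter the old and new unsharpened maps to 4.1 Å, sharpen them to a similar falloff, and compare at matched contours. If the loops return, try gentler sharpening or local resolution filtering.

Otherwise, open the saved maps in order, recalculating each FSC unmasked and with one generous soft mask, and find where the density deteriorates.

- If it is at focused or flexible refinement, look for sharp solvent texture or an FSC that never settles to zero. Redo it with independent halves, a mask with a 10 to 15 Å soft edge, and restricted searches. After flexible refinement, masking can hide overfitted solvent noise, so check the unmasked curve for a new high-resolution bump or plateau. If there is one, use that map only for moving parts, filtered well short of the onset, and refine your model against a conventional map.
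- If it is at particle selection, you may have lost signal or rare views. Compare orientation plots and refine a random 90,000 as a control. If that does as well, restore everything but obvious junk.
- If it is at polishing or CTF refinement, revert and repeat from a good consensus, adding one correction at a time.

Should nothing stand out, return to the 220,000 particles and run non-uniform refinement or Blush. Check the same helix and two loops after every job, since a real 3.5 Å map should show clearer side chains.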